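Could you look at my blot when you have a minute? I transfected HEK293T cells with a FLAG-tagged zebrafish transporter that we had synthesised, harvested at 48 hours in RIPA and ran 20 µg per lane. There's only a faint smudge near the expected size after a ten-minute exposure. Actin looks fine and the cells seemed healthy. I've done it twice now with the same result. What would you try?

My best bet is that you're losing the transporter during sample preparation, especially if you boil it. Multipass membrane proteins aggregate when heated and barely enter the gel. Try fresh lysate in sample buffer with 50 mM DTT at 37 °C for 20 to 30 minutes. Transfer the stacking gel too, since signal at the top would point to aggregation.

The next possibility is poor extraction. Lyse for 30 minutes on ice with protease inhibitors, then resuspend the pellet in an equal volume of 2% SDS buffer and sonicate briefly. Run boiled lysate, unboiled lysate and unboiled pellet alongside a known FLAG-tagged protein, which checks your antibody and detection. If the transporter is in the pellet, lyse directly in SDS from now on. Wet transfer to PVDF with no more than 10% methanol also helps hydrophobic proteins.

If only the control is bright, suspect low expression. Check transfection with a GFP well, and look over the plasmid sequence for a mammalian promoter, a Kozak sequence and an in-frame tag. See whether the gene was codon-optimised for human cells, and whether a predicted signal peptide could remove an N-terminal FLAG. If all looks right, move the cells to 30 °C the morning after transfection, since fish proteins may fold better cooler, and try 2 to 5 mM sodium butyrate in a parallel well.

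The smudge itself could be glycosylation spreading out the signal, in which case PNGase F should sharpen it. Include untransfected lysate to confirm that it's really your protein, and bear in mind that transporters often run below their predicted size.

If it's still weak, I'd move the tag to the other end and switch to 3xFLAG, or use a GFP fusion so you can see expression and localisation directly. Before recloning, compare your protein residue by residue with translations of independently sequenced zebrafish transcripts and a few fish orthologues, and correct any stretch where they agree and yours differs. Database entries occasionally contain a small in-frame error, which synthesis copies and which can leave a full-length protein that barely expresses.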